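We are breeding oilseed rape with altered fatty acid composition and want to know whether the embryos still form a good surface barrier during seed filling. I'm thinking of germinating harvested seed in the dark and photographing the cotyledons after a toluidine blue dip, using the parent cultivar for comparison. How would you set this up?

A seedling dip is the natural first choice, but Arabidopsis has a cutin mutant with leaky seedlings and embryos that stain about normally. Whether the stages agree in rape needs testing.

Dissect fully expanded, immature embryos and match them developmentally to the parent; in Arabidopsis, uptake declines markedly from mid torpedo. Try one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20 and five rinses, adjusting until intact parental embryos stay pale and deliberately scratched ones colour. Stain seedlings too, but judge your breeding lines on embryos until you have shown agreement.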